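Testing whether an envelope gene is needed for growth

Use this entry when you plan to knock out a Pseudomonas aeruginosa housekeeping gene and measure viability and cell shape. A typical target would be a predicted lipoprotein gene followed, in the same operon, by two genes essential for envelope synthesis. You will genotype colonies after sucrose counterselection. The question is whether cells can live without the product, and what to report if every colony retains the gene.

Colonies on a sucrose plate mostly arise when an integrated sacB plasmid recombines out, leaving either the original allele or your design. You see a mutant only if that particular allele is viable and frequent enough to be picked. An all-wild-type plate therefore does not establish essentiality. The dispensable gene lbcA, upstream of lolB and ipk, resists in-frame deletion but takes an aacC1 cassette in the operon's direction only. This is working experience from one locus in one strain, without formal counts, so allow for it at similar loci.

1. Build two constructs from the outset: the in-frame deletion, and co-oriented aacC1 between flanks of about 0.5 kb. This step matters most, because it keeps a failed design from becoming a verdict on the gene.

2. Isolate integrants of each and resolve them in parallel on LB agar with 10% sucrose. Leave out gentamicin so the comparison is fair.

3. Screen about 50 segregants per construct by PCR, since sucrose resistance does not distinguish mutants from revertants.

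4. If you find in-frame mutants, check downstream expression and use them. An intact reading frame does not guarantee intact transcription.

5. If you find none, try the retained cassette first, counterselecting its integrants on the same sucrose medium. Its promoter may sustain the essential genes, or its marker may simply make a rare mutant findable.

6. Consider four sensible but untested precautions. Choose a cassette with its own promoter and no terminator to allow readthrough, add gentamicin at step 5 to remove revertants, leave the cassette in place afterward, and measure downstream transcripts to detect altered expression.

7. Confirm loss of the vector marker and verify the replacement by colony PCR, because unresolved integrants also resist gentamicin.

8. Report the gene as dispensable once either mutant is verified. Supply the target gene alone in trans, and attribute to it only the growth and shape defects that this corrects.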